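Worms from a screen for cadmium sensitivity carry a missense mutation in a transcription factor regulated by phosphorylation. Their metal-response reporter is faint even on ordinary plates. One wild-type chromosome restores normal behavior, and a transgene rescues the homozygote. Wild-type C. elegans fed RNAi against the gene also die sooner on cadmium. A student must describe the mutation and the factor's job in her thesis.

A missing factor and a factor stuck repressing both prevent protective genes from being induced, so they can look alike in survival assays.

Question 1. Has she shown loss of function?

Answer. She has not. The RNAi result fits either defect, and a stuck repressor can be recessive and rescued, possibly through competition with normal protein. She should describe the phenotypes without yet naming a class.

Question 2. Which experiment most directly separates the possibilities?

Answer. She should give the RNAi to the mutant, alongside wild-type and empty-vector controls. A brighter reporter means the mutant protein was causing the defect, although survival should only approach that of a null. Loss of function is appropriate if verified knockdown reverses nothing and the allele is nowhere worse than a null.

Question 3. How can she learn the factor's normal job?

Answer. She should measure several endogenous targets in two independent nulls and wild type, with and without cadmium. Lost induction shows a positive role. If the null also restores low basal expression in an upstream kinase null, the factor represses without the signal, supporting a switch.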